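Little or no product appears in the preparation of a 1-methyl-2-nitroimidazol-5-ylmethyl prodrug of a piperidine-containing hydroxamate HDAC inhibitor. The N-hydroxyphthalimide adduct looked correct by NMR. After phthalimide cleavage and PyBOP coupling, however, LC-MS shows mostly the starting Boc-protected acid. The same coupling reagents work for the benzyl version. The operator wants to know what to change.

The likely cause is decomposition of the liberated nitroimidazolylmethyl hydroxylamine. A different coupling agent will not stabilize it. How fast and why it breaks down remain unknown, so chilling is no assured cure.

The remedy is to reverse the assembly. Activate the protected acid with carbonyldiimidazole (1.5 equivalents, dry THF, one hour), add hydroxylamine hydrochloride (2 equivalents), and isolate the hydroxamic acid after 18 hours. Separately prepare the chloromethyl nitroimidazole, treating it as a potent alkylator.

Expose the hydroxamic acid to 1.0–1.1 equivalents of NaH in dry DMF at −5 °C for 20 minutes. Add a matching amount of chloride and let it stir for 18 hours as it reaches room temperature. Thermal runaway is a hazard, so run small batches without heating.

Fear of N-alkylation should not deter you. With other nucleophilic nitrogens protected, about 70–85% O-alkyl product is reasonable, though experience across scaffolds is thin and yours needs a test reaction. Verify the linkage by carbon NMR. If a peak appears 278 Da above the hydroxamic acid, cut back both base and chloride.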